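Put yeast straight into 40% alkaline pyridine to recover the heme stuck to them, and the signal for reduced heme keeps climbing. The yeast seem more active than they are, probably because damaged cells spill reducing substances into the extract.

Barium chloride, injected into mouse muscle to rouse its stem cells, also kills some of them. Large volumes kill more and delay the survivors' division, making activation look sluggish. In both assays, harm done by the procedure can be recorded as ordinary biology.

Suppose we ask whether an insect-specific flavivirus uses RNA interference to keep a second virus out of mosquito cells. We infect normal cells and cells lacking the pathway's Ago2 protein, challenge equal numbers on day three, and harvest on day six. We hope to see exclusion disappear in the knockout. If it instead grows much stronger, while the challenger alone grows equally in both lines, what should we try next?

Here too, the treatment acts on the very cells that must deliver the measurement, and their injury would enter the result. The first infection corresponds to the pyridine or barium. Without RNA interference, it can cut viability by well over half within four days. Dying cells make little virus, so the extra suppression probably reflects damage. Moving on to another gene would be premature, since damage could conceal the very loss of exclusion we hoped for.

A smaller dose is a less dependable cure here, because viruses multiply. Instead, follow both lines with the first virus alone through day six, using microscopy and an MTT viability assay against each line's mock. Neither matched numbers nor agreeing challenge-only titres can substitute. Then probe the pathway in normal cells, comparing first viruses with and without sequence shared with the challenger. Any advantage due to RNA interference should vanish with an unmatched challenger. Until viability proves comparable, withhold even the claim that Ago2 is unnecessary.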